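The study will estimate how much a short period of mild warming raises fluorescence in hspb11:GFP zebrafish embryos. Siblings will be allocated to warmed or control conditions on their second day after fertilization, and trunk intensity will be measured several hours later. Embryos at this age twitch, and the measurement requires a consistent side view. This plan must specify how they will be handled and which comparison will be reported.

The conventional approach is to anesthetize and position embryos before warming, but this produces a false negative. Routine tricaine during an hour at 37 °C abolishes hspb11:GFP induction, and no statistical adjustment can recover a response that never occurred.

Embryos will therefore be heated for that hour without anesthetic. All groups will receive tricaine immediately before identical imaging, 4–5 hours later. The primary estimate will be mean background-corrected intensity in heated embryos minus that in unheated siblings, reported with a confidence interval.

Any proposal to anesthetize during heating will first require a pilot crossing heat or no heat with 643 μM buffered tricaine or none, using 20–30 embryos per group. All four groups will be washed after the hour and imaged as above, and the heat effect will be calculated separately for each anesthetic condition. An effect confined to drug-free embryos will indicate masking. Equal induction will permit tricaine, while no induction in either condition will prompt troubleshooting of the stimulus and readout.

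Unless that pilot shows equal induction, only embryos unanesthetized during the treatment hour will enter the primary analysis.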